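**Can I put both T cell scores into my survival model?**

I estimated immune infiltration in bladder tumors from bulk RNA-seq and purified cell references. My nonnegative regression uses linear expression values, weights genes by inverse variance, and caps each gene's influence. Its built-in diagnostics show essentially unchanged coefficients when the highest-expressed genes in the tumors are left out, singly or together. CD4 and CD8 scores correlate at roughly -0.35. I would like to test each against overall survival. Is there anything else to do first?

**Best answer**

You can go ahead with the model. A correlation like yours would worry me in an unweighted least squares fit, where a few hugely expressed tumor genes can outweigh everything else and hand the common T cell signal to one subset. In that setting, you would remove the union of each tumor's top signature gene and refit until r rose above -0.3.

Your regression already limits each gene's influence, and the diagnostics show that the top genes are not driving the coefficients. Further pruning just to cross a heuristic cutoff would cost markers without addressing any identified fault.

Fit your usual Cox model with both scores as continuous predictors, along with relevant covariates such as age, stage and purity. Check proportional hazards, and report hazard ratios per standard deviation with confidence intervals. A correlation of that size is rarely a serious collinearity problem on its own.

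The scores remain relative estimates within bladder cancer, so avoid treating their quotient as a cell ratio. If you later want to claim that the cells themselves are inversely related, seek support from subset staining.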